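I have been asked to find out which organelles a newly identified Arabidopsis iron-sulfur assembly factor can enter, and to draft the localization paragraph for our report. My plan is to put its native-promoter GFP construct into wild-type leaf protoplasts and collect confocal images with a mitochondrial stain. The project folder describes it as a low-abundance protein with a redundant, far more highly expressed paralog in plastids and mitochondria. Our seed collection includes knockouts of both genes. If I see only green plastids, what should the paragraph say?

The abundant, redundant paralog is the detail that matters. BOLA1 has such a partner, and its native-promoter fusion looks purely plastidial in wild-type protoplasts at even saturating laser power, yet labels mitochondria when BOLA4 is knocked out. I should check whether my factor does likewise.

I will transfect the paralog knockout alongside wild type and use identical imaging settings. A UBIQUITIN10-driven fusion in wild type will be my second test. Tagged paralog will serve as the positive control, dye-only cells will define background, and I will count positive cells in single sections exposed for mitochondria. A knockout-specific signal would call for adding back untagged paralog and measuring my gene's transcript.

If both tests were positive, I could safely write, "The fusion was detected in plastids in wild type, and additionally in mitochondria in the paralog knockout or under a strong promoter." Writing "The protein normally resides in both" would go too far. That would be my best bet, but my manipulations could have sent it there. I will use the conditional wording unless purified wild-type mitochondria prove to contain it.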